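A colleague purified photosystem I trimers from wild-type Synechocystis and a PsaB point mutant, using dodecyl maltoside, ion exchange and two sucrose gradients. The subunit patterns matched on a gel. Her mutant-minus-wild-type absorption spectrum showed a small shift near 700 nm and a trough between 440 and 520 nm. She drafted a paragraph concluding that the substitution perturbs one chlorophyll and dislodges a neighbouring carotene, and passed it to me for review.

That conclusion may blame the mutation for pigment that was merely clinging to the wild type. Loose carotenoid can survive two gradients in unequal amounts, even when gels match. I asked her to dilute both samples twofold with sucrose-free buffer, run them together on fresh 10–30% sucrose gradients in mild detergent, and remeasure the trimers. She should then overlay the old and new differences, scaled identically. If the trough vanishes while the red shift holds, it was loose pigment. Only features that keep their shape and size remain candidates for mutation effects.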